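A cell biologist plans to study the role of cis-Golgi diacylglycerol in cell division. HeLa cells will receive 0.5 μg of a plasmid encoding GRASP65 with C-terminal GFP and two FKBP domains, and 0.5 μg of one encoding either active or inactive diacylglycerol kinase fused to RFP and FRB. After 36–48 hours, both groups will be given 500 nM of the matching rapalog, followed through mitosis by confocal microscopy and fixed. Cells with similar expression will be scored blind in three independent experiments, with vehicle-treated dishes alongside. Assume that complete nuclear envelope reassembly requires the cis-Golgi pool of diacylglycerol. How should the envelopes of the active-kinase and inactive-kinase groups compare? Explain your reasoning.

During the 36–48 hours of expression, the cell makes an anchor that collects at the cis-Golgi and a kinase that has no engineered means of concentrating there. Could the added FKBP domains send the anchor elsewhere? GRASP65 is targeted through its N-terminal myristoyl group and GM130 binding, and C-terminal tags leave both available. Most of the anchor would have to be misplaced to defeat the experiment, which is unlikely and would be obvious in the GFP channel. Unrecruited kinase might consume some diacylglycerol during this wait, but its local concentration is much lower than after recruitment, and the vehicle dishes would reveal any resulting defect.

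Within minutes of rapalog addition, FRB binds FKBP and the kinase accumulates on cis-Golgi membranes. The active enzyme begins converting diacylglycerol to phosphatidic acid, while the inactive enzyme places the same protein load there without changing the lipid.

As the cell enters mitosis, GRASP65 is phosphorylated and the Golgi breaks into vesicles and clusters. This could matter if the kinase lost access to its substrate long enough for the pool to recover before telophase. However, GRASP65 remains largely associated with Golgi-derived membranes, and the rapalog continues to hold the kinase to it. Depletion should therefore persist through the roughly one hour of mitosis, including the point when membranes begin wrapping the chromosomes.

Given the assumed requirement, rapalog-treated cells with active kinase should more often show incomplete nuclear envelopes, with gaps or fragmented rims around daughter chromatin in telophase and afterwards. Inactive-kinase cells should form smooth, continuous envelopes, as should most vehicle-treated cells. Because depletion is local and probably partial, defective closure is more likely than total absence of an envelope.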